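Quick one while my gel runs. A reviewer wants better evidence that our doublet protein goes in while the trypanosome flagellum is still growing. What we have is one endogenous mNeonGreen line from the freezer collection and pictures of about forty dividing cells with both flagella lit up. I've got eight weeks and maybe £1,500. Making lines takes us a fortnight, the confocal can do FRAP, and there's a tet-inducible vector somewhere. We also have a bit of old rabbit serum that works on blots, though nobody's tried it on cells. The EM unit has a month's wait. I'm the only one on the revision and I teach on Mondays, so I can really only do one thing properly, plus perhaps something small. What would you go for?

I'd check which end your line is tagged at and tag the other, also with mNeonGreen. C-terminal tagging can sometimes make a late protein enter growing flagella, possibly by replacing the regulatory 3′ UTR or disturbing interactions. So far you've only shown that your fusion goes in early.

Keep the native 3′ UTR in the N-terminal line. Allow three weeks for making and checking the line and three for imaging, leaving two spare. Score about fifty dividing cells per line in three cultures, plotting the new to old ratio of intensity per micron against new flagellum length. Start with your existing forty. Ratios near one with both tags support your case. If only the N-terminal line favours the old flagellum, suspect late addition.

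For the small job, try the serum on wild-type cytoskeletons, with pre-immune serum and ideally a knockdown as controls. Specific staining of short new flagella would show that the untagged protein arrives during growth. No staining anywhere may just mean a buried epitope.

Save the tet vector for if the reviewer asks about tip addition versus exchange, since induced expression can also shift timing. In procyclics with the tet repressor (plus T7 polymerase if needed) and tet-free serum, add 1 µg/ml doxycycline and make cytoskeletons at 0, 2, 4 and 8 hours, looking for a dark base and bright distal segment. Endogenous HaloTag with two dyes is an alternative.

I'd skip FRAP, which means keeping cells immobilised yet growing, and EM, unless your protein forms a recognisable structure.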